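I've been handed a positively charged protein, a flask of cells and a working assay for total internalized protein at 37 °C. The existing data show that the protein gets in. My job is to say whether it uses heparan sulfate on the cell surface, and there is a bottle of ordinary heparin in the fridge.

Most people would add one dose of heparin and look for a drop. But that assumes only free protein can enter. If I have more protein than the long chains can bind, they may collect it into micrometre-sized clumps, which cells seem to endocytose readily. I could get several times the uptake, even after trypsin, and wrongly dismiss heparan sulfate.

So I need molar quantities. Dividing heparin's µg/mL by its kDa gives µM chains, and dividing my protein concentration by that gives R. I also need n, the proteins bound per chain. Calorimetry would be best. Failing that, I'll divide the chain's charge magnitude, about 55 for 12 kDa, by my protein's net charge.

Can I then predict the result? No. R above n only makes a boost possible. Sparse heparin can inhibit too, labs don't agree, and my protein may never cluster. The dose series is therefore what matters most. I'll cover R from about 10n to n/10, include protein alone, and treat n/3 or lower as my starting competition control. The evidence behind that cutoff is slim, so I'll locate any crossover in my own medium before settling replicate numbers.

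I'll take protein alone, a low-dose mixture and a high-dose mixture for dynamic light scattering. I must resist spinning or filtering before dosing, or I could discard the very particles responsible.

Any enhancing dose gets repeated at 4 °C. Endocytosis stops there, and the direct translocation that remains seems to need anchored heparan sulfate, so I expect inhibition. The reference must be cold too, as chilling alone may halve uptake. I'll also try a fragment about 20 sugars long.

Particles, reversal in the cold and no boost from the fragment would together indicate aggregate endocytosis. I couldn't call that improved cytosolic delivery, since my assay counts endosomes. For dependence itself, I'll use heparinases or deficient cells.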